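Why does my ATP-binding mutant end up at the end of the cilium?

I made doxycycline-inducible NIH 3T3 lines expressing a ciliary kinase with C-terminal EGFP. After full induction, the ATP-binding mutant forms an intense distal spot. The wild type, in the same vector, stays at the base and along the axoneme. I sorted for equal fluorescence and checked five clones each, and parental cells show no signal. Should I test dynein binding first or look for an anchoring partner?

Best answer: First find out whether the spot appears without EGFP.

Using one tag on both proteins assumes that it affects them equally. However, an active kinase might restrict its own delivery, while the mutant becomes concentrated in the tiny tip compartment. Weak attraction between EGFP molecules could then retain just the mutant. Sorting equalizes total fluorescence without equalizing concentration at the tip. Your clones all share the tag, and parental cells only tell you about background.

Here is the order I would follow.

1. Check the plasmid map. Ordinary EGFP is weakly dimeric unless it has been monomerized.
2. Remake both wild type and mutant with an unrelated monomeric tag, for example mCherry. Keep the inducible promoter, linker and C-terminal position. This is the step that matters most.
3. Show that the red wild type retains its biological activity, for instance by rescuing a knockout.
4. Adjust doxycycline until all four constructs are similarly expressed. Use a blot against the kinase, since red and green brightness are not directly comparable.
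5. Plot intensity along cilia from several clones. Take regional means and calculate (tip − background)/(shaft − background). About one means no enrichment. For each tag, ask whether the mutant's increase exceeds the scatter between clones.
6. Image IFT88 in a second color. Its distribution reveals whether the transport machinery accumulates, and kymographs reveal whether your kinase rides with it.
7. If the spot persists with both tags, investigate delivery, anchoring and retrieval. If it disappears, report a likely tag artifact and build no mechanism on it.
8. When the tags disagree, remember that mCherry can also mislocalize. Decide using monomerized EGFP, a small epitope or antibody staining of untagged mutant, preferably at native levels.

The evidence behind this concern is narrow and mostly qualitative, and oligomerization remains a proposed explanation, so I cannot give you odds. Until you have checked, describe the spot as a property of the mutant EGFP fusion.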